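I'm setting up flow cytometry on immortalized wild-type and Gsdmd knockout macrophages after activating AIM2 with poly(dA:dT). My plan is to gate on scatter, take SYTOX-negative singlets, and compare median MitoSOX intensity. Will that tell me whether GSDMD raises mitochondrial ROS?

That design misses the responding wild-type cells: ruptured ones vanish, and your SYTOX gate rejects those with open pores. Run both genotypes, stimulated and unstimulated, with and without 5 mM glycine, from an hour before stimulation through acquisition. Glycine prevents bursting but leaves pores active, so retain SYTOX-positive whole cells. Before staining, verify that it lowers wild-type lactate dehydrogenase release to about the knockout level, since this application is not well established. Then compare fold changes over matching unstimulated samples. Higher wild-type fluorescence appearing with glycine suggests that lysis concealed a GSDMD contribution.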